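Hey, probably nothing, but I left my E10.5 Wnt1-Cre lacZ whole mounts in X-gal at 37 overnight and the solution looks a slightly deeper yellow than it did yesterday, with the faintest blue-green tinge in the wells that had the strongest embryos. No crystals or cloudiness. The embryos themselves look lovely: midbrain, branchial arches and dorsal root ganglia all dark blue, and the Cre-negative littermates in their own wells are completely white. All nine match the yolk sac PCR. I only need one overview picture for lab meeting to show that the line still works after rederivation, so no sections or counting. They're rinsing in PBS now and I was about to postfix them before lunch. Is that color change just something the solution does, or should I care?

That's just something the solution does, so go ahead and postfix. The yellow comes from the ferricyanide and ferrocyanide mix, which often deepens after a warm night, and a trace of blue product from strongly stained embryos gives the greenish tinge. With the right pattern, white negatives and matching PCR, your line is working.

Finish two or three PBS rinses, then fix in 4% paraformaldehyde for an hour or two at room temperature, or overnight at 4°C, and rinse again. For the picture, lay a positive and a negative littermate side by side under PBS on a 1% agarose dish, lit from the side. Small hollows in the agarose will stop them rolling.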